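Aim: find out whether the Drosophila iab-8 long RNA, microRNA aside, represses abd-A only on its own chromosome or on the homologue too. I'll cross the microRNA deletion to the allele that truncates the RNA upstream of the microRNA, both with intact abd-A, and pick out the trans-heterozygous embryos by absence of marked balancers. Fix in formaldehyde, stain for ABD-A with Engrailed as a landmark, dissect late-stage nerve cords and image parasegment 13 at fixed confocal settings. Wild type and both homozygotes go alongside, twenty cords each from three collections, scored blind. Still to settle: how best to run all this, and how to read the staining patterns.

I'll start with what each chromosome supplies. Neither makes the microRNA, and only the microRNA-deletion chromosome makes the long RNA through to its end. The question is whether that copy can silence abd-A on the truncated homologue.

The cross also halves the long RNA's dose, so could a diffusible repressor simply run short? To mimic cis action, a twofold drop would have to release repression across nearly all the cells affected by complete loss. That requires a sharp threshold, whereas a modest shortage should give extra staining in only the most sensitive cells. I consider it the less likely explanation for a broad pattern, although a slight increase would be ambiguous.

Next I consider the markers and handling. Balancers carry a functional microRNA, so a missed marker would create a falsely repressed embryo. I would stain for the marker and genotype before dissection. Formaldehyde can mask epitopes, late cuticle excludes antibodies, and flattening changes apparent brightness. These should affect neighbouring segments too, so parasegment 12 provides a reference. Engrailed is also nuclear, so I would image it sequentially to keep bleed-through from creating ABD-A-positive cells.

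I would run the cross as planned, using stage-matched cords at about stage 15, fixed in parallel, with unsaturated stacks scored for both positive nuclei and intensity. Wild type should be essentially blank in parasegment 13, the microRNA deletion should show sparse derepression, and the truncation homozygote should show broad derepression. If trans-heterozygotes resemble the microRNA deletion, the RNA represses the homologue too. If they show the broad pattern at roughly half intensity, one abd-A copy has escaped, supporting cis action. I expect the latter, since this transcript runs towards abd-A and is well placed to interfere with it. Nascent abd-A RNA staining, showing one active allele per nucleus, would confirm that reading.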